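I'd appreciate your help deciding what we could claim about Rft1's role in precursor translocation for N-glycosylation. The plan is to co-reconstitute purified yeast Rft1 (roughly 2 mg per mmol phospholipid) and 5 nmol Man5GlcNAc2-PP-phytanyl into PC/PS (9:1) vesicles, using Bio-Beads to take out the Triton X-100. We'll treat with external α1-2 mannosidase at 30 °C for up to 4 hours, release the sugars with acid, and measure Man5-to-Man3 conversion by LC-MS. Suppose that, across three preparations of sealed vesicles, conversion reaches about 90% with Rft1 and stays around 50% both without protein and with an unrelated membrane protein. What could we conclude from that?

Reconstitution distributes the lipid-linked sugar about equally between the two leaflets, and mannosidase outside a sealed vesicle can trim only what faces outward. Conversion therefore stops near 50% unless the inner pool can cross. Your protein-free vesicles show that it doesn't cross appreciably on its own, and the unrelated protein shows that simply inserting a membrane protein isn't enough.

The phytanyl carrier has 20 carbons, far fewer than dolichol, so could it be misleadingly easy to flip? The main barrier is moving the charged pyrophosphate and seven sugars through the hydrocarbon core, and that headgroup is the same as in the natural precursor. Your controls confirm that the barrier persists with the short tail. Chain length could affect affinity and rate, but it gives little reason to think Rft1 would transport this headgroup only on an artificial anchor.

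You could conclude that purified Rft1 is sufficient to translocate the Man5GlcNAc2-PP-lipid across a bilayer, without ATP or an added partner protein. Going from 50% to 90% means that about 80% of the initially protected pool became accessible, consistent with roughly that share of vesicles containing active Rft1 if they are similar in size and the reaction has plateaued. This is direct biochemical support for Rft1 acting as the precursor flippase in N-glycosylation. I would write: "Purified Rft1 catalyses transbilayer movement of a Man5GlcNAc2-PP-dolichol analogue in reconstituted vesicles."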